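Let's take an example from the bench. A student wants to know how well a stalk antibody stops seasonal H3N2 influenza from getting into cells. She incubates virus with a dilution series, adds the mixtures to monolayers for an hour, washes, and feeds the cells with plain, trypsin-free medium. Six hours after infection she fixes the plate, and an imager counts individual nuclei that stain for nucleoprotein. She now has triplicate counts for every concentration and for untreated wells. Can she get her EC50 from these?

She can. Some of you will be uneasy about that wash, so let's recall when it matters. If you leave an infection overnight and count multicellular foci, your count reflects both entry and spread. A stalk antibody can do much of its work during spread, and leaving it out of the overlay can then push the EC50 up by about an order of magnitude.

Now look at what she counted. She scored individual nuclei at six hours, within a single round of infection. Each positive cell was infected by the original inoculum, and spread contributes nothing to the number. The antibody was there for the step she cares about. Preincubation followed by a single-cycle readout is the right design for her question, and she has no reason to repeat it with an antibody overlay.

So she does the ordinary calculation. She divides each treated count by the untreated mean, subtracts that from one, and multiplies by 100. She fits those percentages against log concentration and reports the EC50 for entry inhibition, along with her timing and readout.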